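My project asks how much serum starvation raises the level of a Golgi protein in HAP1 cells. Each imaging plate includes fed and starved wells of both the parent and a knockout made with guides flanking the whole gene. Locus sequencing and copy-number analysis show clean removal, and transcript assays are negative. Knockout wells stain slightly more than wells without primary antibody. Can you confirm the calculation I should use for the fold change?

Weak staining in edited cells can represent protein when a transcript survives to be translated, as can happen after a frameshift beside the start codon. Your clone has lost the whole gene and its RNA, so it is a sound blank. Its slight excess over the no-primary wells reflects the antibody binding other things.

Go ahead with ordinary background correction. Using unsaturated mean intensities, calculate (starved parent − starved knockout)/(fed parent − fed knockout) for each plate, then summarize that fold change across independent experiments.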